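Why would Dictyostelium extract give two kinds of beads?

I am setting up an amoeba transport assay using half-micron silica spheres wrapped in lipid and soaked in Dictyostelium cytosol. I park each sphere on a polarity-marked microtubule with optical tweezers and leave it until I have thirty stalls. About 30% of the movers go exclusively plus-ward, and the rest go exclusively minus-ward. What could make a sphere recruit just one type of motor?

All thirty stalls came from one parking position. Only a small patch of the sphere reaches the filament, and it probably stays facing down while motors are engaged. You therefore have one trial per sphere, and the other motor may well be aboard.

After recording a few stalls, raise the sphere away from the filament and glass. Shutter the laser briefly so it rotates freely, keeping it in sight, then catch it and return it to the same filament. Give it about 45 seconds to act. Clear stalls in opposite directions, on any visits, establish that it has both motors.

With your plus-ward fraction p = 0.3, similar spheres that all carry both should switch on the second visit with probability 2p(1−p), or about 40%. Exclusive recruitment predicts no switching. Before calling a sphere single-motor, collect nine independent active placements, which puts the miss probability, pⁿ + (1−p)ⁿ, under 5%.

This approach rests on brain motors and simple membranes on latex, so measure the switching rate for your own material.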